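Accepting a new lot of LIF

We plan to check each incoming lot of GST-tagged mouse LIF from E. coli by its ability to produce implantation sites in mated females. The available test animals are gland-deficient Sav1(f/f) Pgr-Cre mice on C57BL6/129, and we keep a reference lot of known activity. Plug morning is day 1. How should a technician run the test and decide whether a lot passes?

1. Assign mutants to the new lot, reference lot or vehicle. Vehicle reveals how many implant unaided.
2. Inject 50 µg LIF intraperitoneally at 09:00 on day 5. This line approaches receptivity a day late, so even good protein fails on the customary day 4.
3. On day 6, give 100 µL of 1% Chicago Blue in saline intravenously to reveal attachment.
4. Judge by site counts, because decidualization remains impaired even with active LIF.
5. Accept a lot that beats vehicle and performs like the reference.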